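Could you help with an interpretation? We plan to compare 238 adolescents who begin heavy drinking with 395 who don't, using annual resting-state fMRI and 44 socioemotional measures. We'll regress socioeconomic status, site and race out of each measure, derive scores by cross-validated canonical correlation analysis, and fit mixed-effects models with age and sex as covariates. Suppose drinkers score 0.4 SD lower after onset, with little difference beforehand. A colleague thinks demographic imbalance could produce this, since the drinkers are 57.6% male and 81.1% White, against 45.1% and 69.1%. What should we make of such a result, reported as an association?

The informative detail is that the groups barely differ before onset. Their sex and racial composition is essentially the same at both stages, so a fixed demographic difference in scores should already have appeared at the earlier visits. You also remove race from the measures and adjust for sex in the models.

That leaves the possibility that demographic groups diverge with age, which those adjustments would not fully capture. However, the imbalances are only 12.5 percentage points for sex and 12 for race. To create a 0.4 SD gap, either factor would need to open a difference of roughly 3 SD between its categories during follow-up, or about 1.6 SD each if both pushed the same way. That is implausible for scores like these. A more realistic divergence of 0.3 SD would contribute only about 0.04 SD.

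The imbalance therefore cannot reasonably account for the result. Report, with the confidence interval, that heavy drinking is associated with scores 0.4 SD lower after onset, adjusted for demographics, with little difference beforehand.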